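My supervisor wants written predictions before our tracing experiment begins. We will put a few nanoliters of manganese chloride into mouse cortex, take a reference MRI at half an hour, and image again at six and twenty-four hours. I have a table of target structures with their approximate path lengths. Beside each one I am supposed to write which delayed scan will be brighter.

Path length will barely help me. At about 5 mm/h, manganese reaches even the brainstem long before six hours, and the deposit is nearly spent by twenty-four. I should ask what still supplies each region overnight. I will mark direct targets as fading and regions beyond a heavily loaded relay as rising. For a cingulate injection, that means the locus coeruleus falls while the nearer globus pallidus and substantia nigra gain, possibly via the striatum. This is only a heuristic, so I will check both scans and confirm that the source faded.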